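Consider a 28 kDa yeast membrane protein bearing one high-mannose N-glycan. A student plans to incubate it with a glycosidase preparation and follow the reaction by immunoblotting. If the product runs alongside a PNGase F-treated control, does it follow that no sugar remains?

A band's position records mobility, which different molecules can share. Matching positions therefore exclude a leftover sugar only if the gel resolves that difference. Testing this takes known products: Endo H leaves one GlcNAc, and PNGase F leaves none. The former can run slightly higher, probably from that sugar, though PNGase F also creates a charged aspartate. Evidence is sparse and comes from fly rhodopsin, so test the yeast protein by running complete, stopped, buffer-matched digests separately and mixed. Unless the mixture reproducibly splits, withhold the conclusion and use mass spectrometry.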